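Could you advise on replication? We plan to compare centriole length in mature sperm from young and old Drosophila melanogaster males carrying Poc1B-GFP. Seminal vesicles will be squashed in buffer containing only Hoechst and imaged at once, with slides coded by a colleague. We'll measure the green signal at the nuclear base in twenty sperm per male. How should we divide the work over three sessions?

Observer bias is the usual concern with such small measurements, but your coded slides cover that.

You are also equating a fluorescent patch with an organelle. That can fail when a detection reagent attaches somewhere independently of its target, so that its own outline gets measured. In these sperm, most tested goat and donkey IgG secondaries label the nuclear base with no primary present. In an immunostaining, this could inflate your lengths, and replication would only repeat the error.

However, that artifact requires an antibody, and your buffer contains only a DNA dye. The green light comes from Poc1B-GFP itself, a marker that persists in the mature centriole, so there is no antibody background to budget slides for.

Image equal numbers of young and old males in each session, in mixed order and at fixed settings, ideally drawing each session from an independent culture. Average the twenty lengths for each male, then compare ages with males as replicates and session as a block.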